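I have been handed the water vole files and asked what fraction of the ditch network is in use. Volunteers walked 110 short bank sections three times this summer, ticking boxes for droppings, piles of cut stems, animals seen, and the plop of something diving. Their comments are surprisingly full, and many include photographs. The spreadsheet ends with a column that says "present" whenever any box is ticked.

I can't rely on that last column. Droppings outlast their owners, and a plop could come from the next section. A standard occupancy model would accept each mistake and probably overestimate use.

What could I swear to? A clear view of a vole within the section, or a moist, freshly trampled latrine. I'll fix those rules now and grade each find. Loose droppings that merely look recent stay ambiguous, as do cut stems and plops, so droppings will supply both grades. Plainly old material gets zero.

Then I need a binary history for each sign and grade, fitted by MCMC as y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with section occupancy z ~ Bernoulli(ψ). Each gets its own true detection rate p and false rate f. Setting f = 0 for the certain finds pins those sections as occupied, which lets me tell the rates apart. Extra columns alone would achieve little.

I'm assuming independent signs given occupancy, and faultless confirmations. My latrine rule is untested, so I'll check each sign's fit and rerun with only sightings as proof.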